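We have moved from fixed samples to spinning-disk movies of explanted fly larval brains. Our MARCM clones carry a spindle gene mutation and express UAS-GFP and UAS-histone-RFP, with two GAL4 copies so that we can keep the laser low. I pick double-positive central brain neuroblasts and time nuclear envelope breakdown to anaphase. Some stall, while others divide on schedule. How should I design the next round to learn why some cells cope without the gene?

Design it so that every filmed cell gets a genotype, because the cells that cope may still have the gene. These neuroblasts can stop expressing tub-GAL80 without recombining, and their daughters inherit the silent state. Both your reporters then light up in a heterozygous lineage, so the red histone confirms nothing about genotype. Testing for absent GAL80 RNA would fail for the same reason.

The essential change is to use the red channel for a GAL4-independent fluorescent marker on the GAL80 arm, distal to the FRT. Real clones lose it. Alternatively, fix each explant after filming, find the same neuroblast, and stain for the spindle protein. The marker is preferable because it distinguishes a heterozygote from a mutant with lingering protein.

Next, return to a single GAL4, as the second copy increases false labeling. You can reduce it further with an extra GAL80, provided both sit distal to the FRT on the same arm, but you must still verify cells.

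Alongside each session, survey whole lobes from unshocked siblings and record labeled neuroblast lineages, zeros included. Use the same insertion, genetic background, age, food and rearing temperature. Heat-shocked animals without FLP are a useful addition, since they exclude recombination from leaky FLP.

Have a colleague assign genotypes without seeing the timings. Analyze confirmed mutants, keep any that divide promptly, and report the number rejected.

Your existing movies allow only an estimate. Using the original two-GAL4 stock, divide background clones per lobe by induced clones per lobe to get f. Mean mutant duration is roughly (observed mean − f × control mean)/(1 − f), provided heterozygotes divide normally and induction does not alter background. Resample whole brains for an interval, and present this sensitivity analysis next to the uncorrected mean. If punctual cells make up about f of the total, there may be no coping mechanism to find.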